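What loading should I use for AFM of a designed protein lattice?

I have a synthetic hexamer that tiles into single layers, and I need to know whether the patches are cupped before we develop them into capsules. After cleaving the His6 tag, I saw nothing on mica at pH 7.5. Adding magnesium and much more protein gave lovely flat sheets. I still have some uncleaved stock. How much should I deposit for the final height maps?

Best answer: Use about 50–100 ng of the uncleaved stock. Your magnesium recipe sticks the sheet directly to mica, which may flatten any cups. A flexible, positively charged tag can hold it slightly above the negative surface and let it bend.

Start in MES at pH 6.5 without divalent cations, since histidines gain charge below pH 7. Aim for islands separated by bare mica, and rescan for up to an hour without fixing or averaging. If nothing binds, try pH 6.0 or slightly more protein before magnesium.

Compare the layer height with your model's thickness. An excess of roughly a nanometer is consistent with tethering, probably with the tagged face down. Then section individual patches and calculate slope as arctan(rim rise / horizontal distance). Relief well below one protein thickness argues against stacking.

The evidence comes from one family of bacterial shell proteins, and the flattening mechanism is likely but unproven. Check whether any cupping survives a different linker. Your design may stay flat even when tethered.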